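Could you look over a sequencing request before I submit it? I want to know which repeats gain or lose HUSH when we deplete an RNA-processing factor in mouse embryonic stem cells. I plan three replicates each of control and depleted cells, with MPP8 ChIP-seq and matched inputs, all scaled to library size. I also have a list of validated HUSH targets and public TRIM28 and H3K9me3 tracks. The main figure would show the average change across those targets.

Add TASOR ChIP-seq to both conditions, and base the main figure on it. MPP8 is a shared subunit, so its signal need not follow HUSH. In mouse embryonic stem cells without WDR82, library-scaled MPP8 increases at HUSH-bound IAPEz elements even as the defining subunit TASOR declines. Your validated list offers no protection, because those elements are true targets. That behavior is known from WDR82 knockout in one line and may not extend to your factor, so the plan includes a check.

1. Tag TASOR at its endogenous locus, since antibodies against it are problematic. Use the tagged line for both control and depleted samples.
2. Split each chromatin preparation between TASOR and MPP8 pulldowns, keeping an input.
3. Run qPCR with locus-specific primers at a few HUSH-bound long terminal repeat (LTR) elements. Express recovery as percent input and compare the conditions. Falling TASOR with steady or rising MPP8 means that MPP8 misreports HUSH at that locus.
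4. Sequence both pulldowns from both conditions. Include calibration such as a spike-in if you want to claim an absolute MPP8 increase. Otherwise call any increase relative, because losses elsewhere raise the remaining sites' share of reads.
5. Define targets as sites with both subunits in control cells. Don't use the H3K9me3 track for this, since most TASOR peaks lack the mark and many MPP8-only sites have it.
6. Replace the single average with separate LINE-1 and LTR panels, so that opposing changes cannot cancel.
7. Use the TRIM28 track to flag sites where MPP8 changes are suspect. The overlap cannot tell you how much HUSH is there.
8. Call HUSH gained, kept or lost from the TASOR comparison, and display MPP8 beside it.

If the MPP8 libraries come back first, present them as MPP8 binding, and wait for TASOR before drawing conclusions about HUSH at LTRs or TRIM28-bound sites.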